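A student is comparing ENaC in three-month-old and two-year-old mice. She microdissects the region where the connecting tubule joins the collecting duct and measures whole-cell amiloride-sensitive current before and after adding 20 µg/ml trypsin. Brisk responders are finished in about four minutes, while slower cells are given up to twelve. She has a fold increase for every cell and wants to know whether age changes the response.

The slower cells were given more time. In this segment, current rises unaided, whereas trypsin's contribution declines after about 3–5 minutes. Each fold increase therefore equals 1 + drift(t) + activation(t), and unequal waits change both terms.

To isolate activation, she must hold t constant and measure drift separately. She should cycle amiloride continuously and divide the amiloride-sensitive current three minutes after trypsin by that one minute before. Identically timed mock exchanges, matched for age and segment, estimate 1 + drift(3). Subtracting their mean ratio from each treated ratio leaves activation near its peak.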